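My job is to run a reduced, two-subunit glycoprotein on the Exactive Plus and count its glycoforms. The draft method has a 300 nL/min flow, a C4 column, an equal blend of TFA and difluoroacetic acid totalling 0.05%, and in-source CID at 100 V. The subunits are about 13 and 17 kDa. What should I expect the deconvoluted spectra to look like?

It's tempting to predict one peak per glycoform, since the draft dilutes a strongly binding additive and activates at full scale. But what remains of an additive can still bind, and full scale in one region of an instrument may deliver little energy. So I expect satellites at multiples of 113.993 Da, with weak glycoforms buried and false ones inviting assignment.

Blending doesn't abolish TFA adducts, and on this model 100 V can leave them untouched, at around 30% in plain 0.05% TFA. All Ion Fragmentation at its 10 eV minimum takes that to around 3%, probably because energy transfer is better in the collision cell. Those figures rest on one protein, so mine may differ. I'll enable it at 10 eV and use 0.05% difluoroacetic acid alone, which should leave hardly any adducts. Then I'll check that the subunits, eluting earlier, are still adequately separated.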